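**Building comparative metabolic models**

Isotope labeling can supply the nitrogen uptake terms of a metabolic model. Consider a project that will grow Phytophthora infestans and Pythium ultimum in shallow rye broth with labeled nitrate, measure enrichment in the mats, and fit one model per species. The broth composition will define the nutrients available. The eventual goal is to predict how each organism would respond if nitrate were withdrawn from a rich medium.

Mats of these species go on growing after they have stripped the broth of free amino acids. About half are gone at 20% coverage, and nearly all at 80%. Older, depleted Ph. infestans incorporates much more nitrate than young cultures do, whereas Py. ultimum behaves similarly at both stages. Pairing late enrichment values with fresh broth composition could therefore exaggerate how much Ph. infestans relies on nitrate in rich medium.

Collect the fitting data near 20% coverage, at roughly two days for Ph. infestans and one for Py. ultimum. Treat broth from every dish with sulfosalicylic acid to remove protein, and measure free amino acids by analyzer alongside uninoculated broth. Expect a fall from about 3 mM to 1.5 mM. Exclude overly depleted cultures, using 40–70% remaining as a tentative acceptance range. The procedure is serviceable, although its superiority to timed harvests has not been demonstrated.

Whether reserves or broth proteins support late growth remains open, so neither belongs in the model as fact. Fit the rich-medium models to accepted early cultures, using their measured residual concentrations.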